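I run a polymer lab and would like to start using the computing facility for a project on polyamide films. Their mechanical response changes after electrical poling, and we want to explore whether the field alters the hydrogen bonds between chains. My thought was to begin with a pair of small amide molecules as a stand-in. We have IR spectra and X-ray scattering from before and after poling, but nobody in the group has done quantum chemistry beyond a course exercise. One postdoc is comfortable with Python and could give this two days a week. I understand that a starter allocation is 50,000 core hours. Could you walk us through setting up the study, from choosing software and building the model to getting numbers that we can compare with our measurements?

Your amide pair is a sensible start, and 50,000 core hours is ample. I'd use the N-methylacetamide dimer in ORCA, which is free for academic use, building it in Avogadro. Psi4 is a good alternative if your postdoc prefers working in Python.

Spend the first few weeks at zero field. Optimize the trans monomer and hydrogen-bonded dimer with B3LYP-D3(BJ)/def2-TZVPD and tight convergence, then confirm that all frequencies are real. Start with 8–16 cores and 4 GB per core, and expect jobs to take hours. A nitrogen to oxygen distance near 2.9–3.0 Å and counterpoise-corrected binding around 30 kJ/mol are reassuring.

Next, apply fields both ways along the hydrogen bond at 0.0002, 0.001, 0.002 and 0.005 atomic units. The smallest is about 100 MV/m, a realistic poling field, while the others reveal the trend. Reoptimize with the orientation constrained, since a free dimer will turn to align, and check that your version supports gradients and frequencies in a field. Record distances, binding energies, and the NH stretch and amide I and II frequencies.

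Judge strength by binding energy, since the contact distance may barely move as binding changes. Optimize the monomers in the same field with the same constraints, or their own stabilization by the field will count as binding. At these fields, the NH stretch may drop without stronger binding, so check it against the energies and the monomer's own shift.

Compare band shifts with your IR, scaling frequencies by about 0.96–0.97. Stronger bonding usually lowers the NH stretch and amide I and raises amide II. Distances can be compared only qualitatively with X-ray interchain spacings.

Bear in mind that films measured after poling show what persists with the field off, often dipole reorientation or a change of crystal phase, which a dimer cannot capture. Check your data for this first: intensity changes without shifts suggest reorientation, which polarized IR with sample tilting can test. Also measure an unpoled film with the same thermal history and humidity, since annealing and water both change polyamide mechanics. If packing has changed, move to periodic calculations in CP2K or Quantum ESPRESSO, which can give lattice spacings and crystal stiffness.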